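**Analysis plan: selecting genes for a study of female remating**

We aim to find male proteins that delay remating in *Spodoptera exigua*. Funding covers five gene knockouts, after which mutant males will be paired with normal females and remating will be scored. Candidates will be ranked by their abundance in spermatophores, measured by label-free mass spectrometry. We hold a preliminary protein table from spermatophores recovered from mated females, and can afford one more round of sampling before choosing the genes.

The natural first move is to rank the existing table after removing everything seen in virgin females. However, that discards male proteins that both sexes make and can retain female proteins released only upon mating. We could spend months on a gene whose product the male never supplies. We will therefore rank proteins from spermatophores that males complete after their mates have been removed.

1. We will pair virgins in the dark period and record when coupling begins.
2. At five minutes, we will gently separate each pair and move the live male to a clean container, where production continues.
3. Because completion time and success rate are not established, the first few pairs will serve as a pilot. We will record when growth ceases and compare bulb, neck and filling with spermatophores dissected directly after natural matings.
4. We will collect completed spermatophores with clean forceps, excluding damaged or partial ones.
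5. Each will be snap-frozen after the same short delay and extracted with protease inhibitors. Cleavage occurs even in external spermatophores, indicating a male protease, so uneven handling could shift the ranking.
6. We will also analyse fresh natural spermatophores and virgin tracts of both sexes, with virgin male accessory glands representing proteins before transfer.
7. Database searches will permit semi-tryptic peptides so that processed proteins are less likely to be undercounted.
8. We will rank proteins by abundance in external spermatophores and select the top five secreted proteins also found in virgin male tracts and natural spermatophores. Presence in females will not alone disqualify a candidate.

The collection method is supported by immunoblotting of a single protein. Its purity is inferred, and its match to the natural proteome is untested, so candidates that disagree with the reference samples will be held back. The remating assays will use uninterrupted matings, since they concern effects inside the female.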